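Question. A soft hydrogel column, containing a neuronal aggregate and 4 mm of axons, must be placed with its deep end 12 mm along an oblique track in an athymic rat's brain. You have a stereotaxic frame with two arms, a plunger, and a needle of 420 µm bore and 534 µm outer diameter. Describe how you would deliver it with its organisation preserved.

Model answer. Rejection is the usual concern with grafts, but an athymic host largely removes it.

The difficulty is carrying something fragile in a hollow tool through a yielding solid. Unless the leading end is closed, the solid can push inside and crush the cargo. Brain entering this needle would compact the aggregate and axons against the plunger, destroying their arrangement however carefully they were later released.

The needle should therefore descend inside a breakaway sheath. Take about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. Heat-seal one end, trim the seal to 0.5 mm, and cut it three times along the tubing's axis, to vent air and let it tear. Check in gel that it opens only when pulled.

Load the column deep end nearest the tip, and fit the sterile sheath, leaving bare shaft above. Open the dura, descend fully, and lock the needle. Lift the sheath with forceps to break the seal. Finally, hold the plunger with the second arm and withdraw needle and sheath.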